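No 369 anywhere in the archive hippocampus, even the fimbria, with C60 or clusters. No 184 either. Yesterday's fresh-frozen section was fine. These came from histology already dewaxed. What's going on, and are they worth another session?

The lipids were almost certainly extracted during histology, so these are not worth another session for cholesterol or phospholipids. The alcohols and xylene used for paraffin embedding remove most of them, and dewaxing takes more. Losing both 369 and 184, even in the fimbria, fits that, and yesterday's good section argues against an instrument fault. Neither a different beam nor a higher dose will bring them back.

1. Check the spectra you already have. Protein fragments at m/z 70, 86, 110 and 120 would show that you were sampling tissue. If you see only hydrocarbons or silicone, residual wax or contamination is also covering it, but cleaning will not restore the lipids.

2. Ask the archive for frozen tissue from the same cases. Uncut or undewaxed paraffin blocks will not help, since they went through the same solvents.

3. Failing that, ask for wet formalin-fixed tissue that was never processed. It generally retains cholesterol and much of its choline lipid, although long storage alters the profile. Rinse it, cryosection without OCT, and try one piece alongside a fresh-frozen control.

The existing slides are still useful for immunostaining, such as myelin basic protein if myelin distribution is the underlying question, or for MALDI peptide imaging after antigen retrieval and digestion.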